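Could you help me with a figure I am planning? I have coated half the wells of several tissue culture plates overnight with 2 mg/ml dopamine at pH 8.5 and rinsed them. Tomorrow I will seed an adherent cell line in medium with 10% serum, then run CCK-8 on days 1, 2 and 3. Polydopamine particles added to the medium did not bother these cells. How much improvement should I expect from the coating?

Expect a brief lead followed by a deficit. Your plastic already supports growth, and polydopamine alone strengthens attachment but slows division. The coated signal should exceed the control for roughly 12 hours, then fall below it over 24–72 hours. This requires contact with the coating, so your particle test cannot exclude it.

Add a 6-hour reading and divide each coated value by its same-time control. Also divide blank-corrected signal by cell number estimated from DNA, expecting fewer cells with unchanged activity each. Findings differ between laboratories, so check the direction and size in a pilot.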